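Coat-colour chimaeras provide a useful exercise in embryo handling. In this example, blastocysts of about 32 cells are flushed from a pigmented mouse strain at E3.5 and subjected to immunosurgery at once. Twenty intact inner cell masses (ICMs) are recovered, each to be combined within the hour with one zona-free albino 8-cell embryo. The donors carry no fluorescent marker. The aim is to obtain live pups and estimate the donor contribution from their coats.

Before pairing, consider whether the ICM has two distinct faces. By about E4.5, primitive endoderm has sorted into a polarised layer on one side of the epiblast. That layer must be placed against the host blastomeres. If it points outward, it remains on the surface in place of trophectoderm, and the resulting blastocyst can implant but fails before term.

These donors, however, are early E3.5 blastocysts used immediately. Their endoderm has not yet formed a layer, so any side of the ICM may touch the host, and no reporter is needed.

Proceed with ordinary aggregation. Place one ICM and one host in M2 containing 300 µg/ml phytohaemagglutinin, and push them together however they happen to lie. Once they adhere, rinse them in M2 and culture each pair separately in KSOM under oil. After about 24 hours, transfer the embryos to the oviducts of day-one pseudopregnant recipients. ICMs of this age can produce live chimaeras, and the proportion of pigmented fur gives the usual rough estimate of donor contribution.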